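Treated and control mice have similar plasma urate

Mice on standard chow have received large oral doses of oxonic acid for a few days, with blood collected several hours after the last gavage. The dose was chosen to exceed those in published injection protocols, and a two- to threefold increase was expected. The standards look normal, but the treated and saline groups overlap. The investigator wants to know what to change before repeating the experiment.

The readings may be correct, because injected doses predict oral responses poorly. In ICR mice, 1.5 g/kg twice daily for one to three days can leave urate near control levels at four hours, probably through incomplete uricase inhibition. Experience differs among laboratories, so test your own conditions before increasing the dose.

1. Run saline and inhibitor groups with samples at about one, two, four and eight hours to look for a missed peak.
2. If you need higher urate, try adding 1.5 g/kg inosine to each dose of that regimen, expecting only about 120 µM. Keep inhibitor alone as the background control, and add an inosine-only group.
3. Alternatively, pilot oral potassium oxonate alone at 250 mg/kg daily for seven days. This can elevate urate in Kunming mice, but check for accompanying kidney damage.
4. Verify that control samples are quantifiable against fresh standards. Transfer plasma immediately into ice-cold 5% perchloric acid and assay within a day.

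Resume downstream work once you have confirmed a rise in the fluid or tissue of interest.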